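This method is for using the compound C53 to test whether a cellular response, such as LC3 lipidation, requires human STING's proton channel. In fibroblasts with endogenous STING and U2OS cells with introduced STING, adding C53 together with cGAMP or diABZI keeps STING from reaching the Golgi and leaves it in puncta, although results differ between labs. In fibroblasts given diABZI with C53, lipidation disappears while TBK1 and STING are still phosphorylated, so blots miss the trafficking failure and overstate the evidence for channel dependence.

Most LC3 puncta form on vesicles that STING enters after leaving the Golgi, so failed trafficking alone could remove lipidation. Phosphorylation probably persists because C53 itself clusters and activates STING.

Add C53 after STING reaches the Golgi but before lipidation develops. In U2OS cells, add it 30 minutes after 1 µM cGAMP or 60 minutes after 1 µM diABZI, and harvest two hours after stimulation. One way to deliver cGAMP is in buffer containing 8 µg/mL digitonin for 5–10 minutes before restoring the medium. Do not wait two hours to add C53, as it does not reverse lipidation at that stage.

In these cells, both schedules still block lipidation. With cGAMP, correctly timed C53 spares onward trafficking and TBK1 activation, yet almost abolishes vesicle deacidification. The loss of lipidation then probably reflects blocked proton flow, although C53 could instead alter STING's conformation or its coupling to the lipidation machinery. One way to follow deacidification is with lyso-pHluorin, which reports vesicle pH rather than channel activity itself.

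Check the effect in your own cells and at your dose by comparing agonist alone, C53 alone, simultaneous addition and delayed addition. Image STING over 0–120 minutes with Golgin97 or GM130, avoiding TGN46, which leaves the Golgi when STING arrives in U2OS cells. Blot LC3 and phospho-TBK1 at two hours, and count lost lipidation as support for channel dependence only if STING both reaches and leaves the Golgi.

The delay is established for introduced human STING in U2OS cells. Use it as a cheap precaution with endogenous STING and other cell types, matching it to Golgi arrival, which appears to peak 30–60 minutes after cGAMP in fibroblasts. Avoid pretreatment as well, since C53 alone produces similar puncta. Before costly work in animals or with non-human STING, confirm that C53 acts in that system.

Simultaneous addition is reasonable with purified STING in liposomes, or where imaging shows that it leaves trafficking intact. Otherwise, default to adding C53 at Golgi arrival.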